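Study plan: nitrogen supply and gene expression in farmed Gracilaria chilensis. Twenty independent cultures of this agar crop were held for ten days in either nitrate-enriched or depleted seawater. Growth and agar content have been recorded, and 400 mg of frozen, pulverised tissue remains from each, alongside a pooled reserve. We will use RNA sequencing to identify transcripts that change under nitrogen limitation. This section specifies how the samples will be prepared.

All samples will undergo rapid guanidine lysis and silica column purification. Frozen powder (150–200 mg) will be vortexed in plant-kit lysis buffer, clarified, mixed with ethanol, bound, washed, eluted and DNase-treated.

High agar content will not prompt a switch to CTAB/LiCl or a specialist kit. CTAB chiefly benefits phenolic-rich brown algae; in agar-producing reds, it can be expected to cut recovery about fourfold or more and often to give poorer integrity. As supporting evidence is narrow, triplicate extractions of the reserve must first show sufficient yield and a 28S/18S ratio of at least 1.0.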